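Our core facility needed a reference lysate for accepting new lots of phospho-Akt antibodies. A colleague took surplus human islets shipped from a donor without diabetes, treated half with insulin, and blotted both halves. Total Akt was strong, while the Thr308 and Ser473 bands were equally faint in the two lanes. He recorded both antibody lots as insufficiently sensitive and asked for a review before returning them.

Most people would try another antibody or more insulin. Neither helps if Akt was never activated. Human islets often become resistant to insulin and IGF-1 after isolation and transport, even without donor diabetes. Sustained mTOR/S6K1 activity contributes by inhibiting IRS proteins, downstream of the receptor.

Hold the returns and remake the lysate with that feedback damped. After overnight recovery, divide islets in serum-containing medium into groups of 150. Give them vehicle, 100 ng/mL IGF-1, the insulin sensitizer MSDC-0160, or both agents for 90 minutes at 37°C, trying the sensitizer at 10, 20 and 50 µM. Wash cold and sonicate in lysis buffer with phosphatase and protease inhibitors.

Using trusted antibodies, find the lowest combination dose that lifts both sites, relative to total Akt, above vehicle and IGF-1 alone. A drop in phospho-S6 over total S6 supports reduced mTOR activity. Judge the new lots on that lysate.

Support for this approach is limited and varies among laboratories, so qualify each preparation. If IGF-1 reliably suffices, omit the sensitizer.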